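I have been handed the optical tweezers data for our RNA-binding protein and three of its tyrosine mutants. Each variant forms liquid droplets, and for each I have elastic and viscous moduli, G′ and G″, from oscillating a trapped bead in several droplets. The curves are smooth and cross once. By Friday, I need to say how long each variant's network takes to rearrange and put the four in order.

A quick table of inverse crossover frequencies could give times tenfold too short and put the mutants in the wrong order. Condensates often have a fast conformational mode alongside the slow network mode. Once the fast viscosity exceeds about a quarter of the slow one, even a clean crossing follows the fast motion. On paper, modes of 20 and 300 ms with a viscosity ratio of 0.5 give a crossover time near 27 ms.

So I need to fit both curves together, with ω in rad/s:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

I'll use two modes with shared, nonnegative viscosities ηᵢ and times τ₀ < τ₁, minimizing logarithmic residuals from several starting guesses. I should also check whether one mode suffices.

My ranking will use τ₁, with τ₀ and η₀/η₁ listed beside it. I'll bootstrap over droplets and leave variants unranked where their differences fall within uncertainty. If any 1/τ₁ lies below our lowest frequency, I'll need to request slower oscillations before Friday.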